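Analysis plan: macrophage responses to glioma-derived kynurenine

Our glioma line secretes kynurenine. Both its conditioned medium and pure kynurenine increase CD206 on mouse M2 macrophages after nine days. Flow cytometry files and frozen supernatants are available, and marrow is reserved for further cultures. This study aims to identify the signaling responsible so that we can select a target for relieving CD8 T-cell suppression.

The primary analysis will test whether macrophages must convert kynurenine to quinolinate. Nine days allows this product to accumulate, so going straight to kynurenine's known receptor, AhR, could select the wrong target.

Wild-type and kynureninase-knockout macrophages will each receive vehicle, kynurenine or quinolinate, with both metabolites at 20 µM. On days six and nine, we will calculate each mouse's response as the treated CD206-positive percentage minus its vehicle value. We will conclude mediation only if knockout reduces the kynurenine response, spares the quinolinate response and lowers quinolinate production as measured by mass spectrometry. Absent production in wild-type cells, or an intact response despite verified knockout, will redirect us toward direct signaling or another branch.

Secondary analyses will measure conversion separately in glioma cells and macrophages, and assess CD8 proliferation starting near five T cells per macrophage.

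If mediation holds, we will examine NMDA receptor/Foxo1/PPARγ signaling with agonists, antagonists and knockdown. Because its receptor step has mainly drug-based support, we will report this route as proposed until tested, leaving an AhR contribution open.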